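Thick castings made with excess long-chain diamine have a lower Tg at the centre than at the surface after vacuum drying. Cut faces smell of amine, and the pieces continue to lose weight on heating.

The centre almost certainly still contains free diamine, which plasticises it. The smell and continuing weight loss both fit, as a long-chain diamine evaporates slowly and has a long way to diffuse. If the network is exchangeable, the excess also opens crosslinks into pendant amines, lowering Tg further. Trapped solvent or water of condensation may contribute.

To confirm it, cut slices about 0.5 mm thick from the centre and surface, dry them under vacuum above Tg to constant weight, and repeat the DSC. If the core loses more weight and the Tg values converge, the problem is simply drying. If the core stays low, extract it with solvent and dry it again. Recovery then points to diamine too involatile to strip, while a persistent gap suggests bound amine or incomplete cure in the core, or an oxidised surface if that has darkened.

The fixes, in order of preference, are these:

1. Reduce the excess in the next casting. Work near stoichiometry, or about 5% over if free amine is needed for exchange, so that little has to escape.
2. If the excess is essential, cast sheets of 1 mm or less and dry those. A reprocessable network can then be stacked and hot pressed to the final thickness.
3. For existing pieces, continue drying on a mesh under continuous vacuum with a cold trap, at 30 to 50 °C above the surface Tg if the material is stable there. Ramp slowly to avoid blisters. Doubling the thickness roughly quadruples the time, so a piece ten times thicker than the test slice needs about a hundred times as long.
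4. If that is impractical, soak them in several changes of a mildly swelling solvent such as isopropanol, then dry slowly. Try an offcut first, because thick pieces can crack.

Judge the endpoint by the core Tg of a sacrificial piece, since slow diffusion can make a thick casting appear to have reached constant weight.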